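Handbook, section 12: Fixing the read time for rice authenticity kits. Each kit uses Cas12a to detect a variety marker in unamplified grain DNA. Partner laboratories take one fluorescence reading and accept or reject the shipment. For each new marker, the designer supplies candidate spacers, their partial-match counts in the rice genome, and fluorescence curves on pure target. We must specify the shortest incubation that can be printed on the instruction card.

1. Choose the guide before the time. Rice DNA can slow guides by severalfold different amounts even at equal match counts, so buffer curves could cause false rejections.
2. Inspect the eight guide bases nearest the PAM. Favor at least five purines, then low GC, because such seeds are usually delayed least.
3. Demote pyrimidine-rich seeds, particularly those heavy in uracil, which are usually delayed most.
4. Time the shortlist in marker-free rice DNA spiked with target, since these rules have limited support. Base the printed incubation on the fastest guide's curve there.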